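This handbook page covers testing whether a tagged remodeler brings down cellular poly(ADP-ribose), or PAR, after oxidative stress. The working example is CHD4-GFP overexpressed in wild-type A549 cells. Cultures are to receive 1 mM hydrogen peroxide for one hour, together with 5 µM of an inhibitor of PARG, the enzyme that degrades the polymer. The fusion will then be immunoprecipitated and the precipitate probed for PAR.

Co-immunoprecipitation becomes misleading when the bait suppresses the polymer being sought, as overexpressed CHD6 does in peroxide-treated cells. The bait here is CHD4, which does not lower PAR in A549 cells, so the ordinary method applies.

1. Prepare CHD4-GFP and GFP-only cultures, each with and without peroxide. These separate damage-dependent association from sticking to the tag or resin.
2. Lyse on ice in NETN buffer with protease inhibitors and 5 µM PARG inhibitor, because both protein and polymer can be degraded in extracts.
3. Save some of each lysate. As in any such experiment, the input must show induced PAR for the precipitate to be interpretable.
4. Rotate equal amounts of extract with anti-GFP resin at 4 °C, then wash with NETN to remove unbound material.
5. Blot inputs and precipitates for PAR and GFP. The GFP blot confirms that the bait was recovered.

Go ahead with the immunoprecipitation, and score PAR enrichment over the GFP-only precipitate as association with CHD4.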